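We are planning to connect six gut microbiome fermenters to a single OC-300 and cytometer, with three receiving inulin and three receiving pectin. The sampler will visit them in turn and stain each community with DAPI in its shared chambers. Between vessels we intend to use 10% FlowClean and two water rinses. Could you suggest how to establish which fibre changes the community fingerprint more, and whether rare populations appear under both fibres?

First, validate the wash on your own community, because both comparisons depend on it. On this sampler, 10% FlowClean slightly alters live Kocuria rhizophila fingerprints despite two rinses, while 1% cleans similarly without doing so. Whether that pure-culture behaviour holds for your mixtures needs checking.

Split one fermenter sample, measure a background water blank, and run a few sample and blank pairs each with water, 1% and 10% FlowClean. Calculate carryover as the blank's background-subtracted concentration divided by the preceding sample's concentration. Compare fingerprints with the water-washed ones.

For 1%, combine 5 mL cleaner with 495 mL ultrapure water. Flush all ports, chambers and syringes after every measurement, then rinse twice with ultrapure water.

Pure cultures still carry over about 1–4%, so a population at a few percent of its concentration in the previous vessel could be entirely borrowed. Vary the sampling order and remeasure such populations after a blank.

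If 1% preserves fingerprints and cleans about as well as the best option, adopt it, and rank the fibres by each fermenter's change from its own baseline.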